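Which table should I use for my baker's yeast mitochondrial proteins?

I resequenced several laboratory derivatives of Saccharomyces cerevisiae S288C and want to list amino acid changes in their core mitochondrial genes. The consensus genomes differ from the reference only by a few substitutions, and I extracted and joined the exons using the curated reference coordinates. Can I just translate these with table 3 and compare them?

Yes, translate them with table 3, then align each protein with its reference and list the differences. That table causes trouble when MFANNOT uses it to choose gene boundaries, because the program can mistake an upstream AUA for the start. In that case you would obtain coordinates with table 4 first. Your boundaries come from the curated reference, so no program is choosing starts and there is nothing to reannotate. Table 3 correctly gives threonine at CUN, methionine at AUA and tryptophan at UGA for your strains.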